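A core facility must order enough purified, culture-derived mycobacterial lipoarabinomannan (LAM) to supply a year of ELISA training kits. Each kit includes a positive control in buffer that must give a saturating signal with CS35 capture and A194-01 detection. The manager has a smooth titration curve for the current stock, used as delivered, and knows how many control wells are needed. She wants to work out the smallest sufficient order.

**1. Most people would multiply the current saturating dose by the number of wells. Why might that overestimate the order?**

It assumes the epitopes are already accessible. Succinate and other esters probably mask many arabinan termini, and removing them should cut the saturating concentration about eight- to tenfold.

**2. How should she obtain a better figure?**

She should mix an aliquot with an equal volume of 0.5 N NaOH, try two hours at 37 °C, neutralize and desalt. A reference aliquot gets premixed acid and base and identical handling. After measuring recovered carbohydrate, she titrates both at matched concentrations, taking the treated series four twofold steps lower. Then:

Order mass = wells × volume per well × treated saturating concentration ÷ fraction recovered.

Her own curve should set the order, because support extends only to this antibody pair in buffer.

**3. Will losing the anchor's fatty acids spoil the control?**

It should not, because CS35 holds the antigen by its sugars. Any exercise that coats LAM straight onto polystyrene needs a separate native supply, since adsorption appears to depend on those lipids.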